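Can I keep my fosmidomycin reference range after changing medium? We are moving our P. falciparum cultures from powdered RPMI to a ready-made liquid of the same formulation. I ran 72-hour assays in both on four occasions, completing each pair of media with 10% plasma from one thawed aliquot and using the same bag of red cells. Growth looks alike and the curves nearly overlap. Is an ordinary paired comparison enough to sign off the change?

Yes. Extra work is needed when the lipid supply changes, because parasites under fosmidomycin salvage external prenols, probably geranylgeraniol. Removing plasma lipids can then lower the IC50 about threefold while untreated growth looks normal.

Your pairs share their plasma, its concentration and their red cells, so the prenol supply is matched. Calculate log(IC50 in liquid/IC50 in powder) for each run, then back-transform the mean and its confidence interval. If that interval falls within your usual acceptance limits, approve the liquid and keep your reference range for 10% plasma.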